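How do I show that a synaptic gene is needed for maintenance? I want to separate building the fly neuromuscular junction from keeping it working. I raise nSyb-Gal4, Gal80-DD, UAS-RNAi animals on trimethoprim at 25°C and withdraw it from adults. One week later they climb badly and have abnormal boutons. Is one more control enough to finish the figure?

Most people would add UAS-GFP and show that larval neurons are dark. That can mislead you, because a hairpin can cause defects at expression levels too low to reveal a reporter. At 25°C, drug-stabilized Gal80-DD does not fully silence this driver, so those junctions may have been built badly.

Redo the experimental and control-RNAi crosses on 1 mM trimethoprim (0.29 g/L), holding them at 18°C for the roughly three weeks until adults emerge. Both the cold and the drug are needed. Put the new adults on ordinary food at 25°C.

Then let the boutons tell you whether repression held. Examine larvae raised at each temperature with and without drug, followed by day-1 and older adults. Run climbing on day 1 and every week, using five or more groups of 10–15 males per genotype. Use GFP staining on days 1 and 7 to verify induction.

A normal start followed by deterioration supports maintenance. This approach has had little testing across lines, and some early knockdown may persist, so include those checks in your figure.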